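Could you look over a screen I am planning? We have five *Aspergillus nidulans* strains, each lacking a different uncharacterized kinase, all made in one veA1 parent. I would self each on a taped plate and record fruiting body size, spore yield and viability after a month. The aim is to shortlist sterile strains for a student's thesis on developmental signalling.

Compare three plate setups before you shortlist anything. Taped plates can exaggerate a mutant's defect even when the parent fruits normally. This happens with hmbB deletions, which make a few full-sized cleistothecia on deep, unsealed agar but only barren or stunted ones on routine plates. Treat it as a possibility for your kinases.

For every strain, including the parent, prepare triplicate ordinary taped, ordinary unsealed and deep unsealed plates of complete medium. Deep means 40–45 mL in a 9 cm dish. Leave room for free colony edges, and incubate with lids on at 37 °C in the dark.

Examine the rim and middle of each colony after two and four weeks. Measure cleistothecia, count their spores and plate known numbers, going into the thousands for mutants. You will learn which conditions suit each strain, though the reason will remain open.

Troubleshoot if the parent fails. Move a mutant to an unsealed setup if that is consistently best, and retain tape where it does equally well. Shortlist those that fail in all three, describing them as defective under these conditions.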